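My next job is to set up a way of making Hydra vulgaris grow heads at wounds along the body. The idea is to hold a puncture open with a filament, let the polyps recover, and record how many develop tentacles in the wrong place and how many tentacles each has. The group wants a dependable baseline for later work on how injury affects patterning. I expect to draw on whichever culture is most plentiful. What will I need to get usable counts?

An ectopic tentacle count comes at the end of a chain of events. The wound raises Wnt pathway expression, the tissue commits to an oral identity, and tentacles grow out over the following days. The first event can happen without the rest. Basel, 105 and AEP all induce Wnt genes after 12 hours of impalement, yet with head and foot removed, only Basel and 105 build ectopic oral structures. AEP may have stronger inhibition in its body column, or perhaps a weaker or briefer wound response.

So I cannot just pick the fullest dish, and I cannot approve a culture by its early Wnt signal. My first task is to find out what each culture is. I will use Basel or 105 for the baseline, ordering one if necessary.

At the bench, I will work in this order.

1. I will remove both head and foot, since intact Basel induces the genes without making the structures.

2. I will immediately run 0.3 mm fishing line transversely through the middle of the body column.

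3. I will leave it for 12 hours. Pulling it straight out works in Basel, but gives fewer ectopic tentacles.

4. I will remove the line and exclude animals that have healed around it, because their wounds did not stay open.

5. On day four, I will count ectopic tentacles on each remaining animal and record the strain beside the counts.

If the plentiful culture turns out to be an untested stock and the group wants to use it, I will first put about 30 of those animals and about 30 Basel through these steps, with impaled intact polyps as negative controls. A response in our stock means we can adopt it. No response in either means I check my handling and the culture conditions. A response in Basel alone means we build the baseline on Basel.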